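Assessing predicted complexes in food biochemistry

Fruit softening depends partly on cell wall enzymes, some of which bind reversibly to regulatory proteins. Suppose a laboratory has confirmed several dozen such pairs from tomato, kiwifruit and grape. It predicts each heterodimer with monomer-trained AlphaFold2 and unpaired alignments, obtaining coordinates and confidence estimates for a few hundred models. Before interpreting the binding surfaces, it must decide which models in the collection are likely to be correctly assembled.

Calculate the interaction energy between the chains after a constrained relaxation, and classify the models on that basis. Use Rosetta FastRelax to ease clashes, holding backbone and side chains near their initial coordinates with constraints that are never ramped down. Then apply InterfaceAnalyzer with REF15. A cross-interface energy of approximately −16 Rosetta units or less suggests a near-native pose.

Confidence scores are more convenient but generally less discriminating. Whole-model pLDDT mainly reflects folding. Interface pLDDT offers only a slight gain over pTM, and competes with energy only when the models sought are highly accurate. Energy probably succeeds because incorrect predictions tend to have sparse contacts. High confidence therefore reinforces a favourable energy, whereas moderate confidence is insufficient reason for rejection.

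Laboratories have had mixed results with this approach. Verify it on related complexes of known structure, choosing the threshold that maximises sensitivity plus specificity. Its support comes from pooled models of known transient binders, and does not extend to proving interactions, ranking within one pair, obligate complexes or AlphaFold-Multimer.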